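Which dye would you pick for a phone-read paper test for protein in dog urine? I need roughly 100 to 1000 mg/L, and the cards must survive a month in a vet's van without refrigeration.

I'd pick tetrabromophenol blue, the classic urine dipstick dye, which suits that range and keeps well dry. Start with 5 mM dye in about 30% ethanol and 0.25 M citrate at pH 3, dried separately for better sensitivity. Compare 0.5 M at pH 4, since pH 4 can give a steeper response on paper but needs more buffer to resist urine. Read the red channel at 15 minutes.

Seal cards individually in foil with desiccant and carry them in an insulated box. Confirm shelf life by comparing cards kept for a month at 45 to 50 °C with refrigerated ones.

Calibrate in pooled low-protein dog urine, ideally with canine albumin, and check both buffers with spiked samples. Alkaline or very concentrated urine and chlorhexidine can read falsely high, so interpret results alongside specific gravity and confirm positives with a protein to creatinine ratio.

The dye mainly detects albumin. If globulins matter, pyrogallol red with molybdate is better, but needs more development on paper.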